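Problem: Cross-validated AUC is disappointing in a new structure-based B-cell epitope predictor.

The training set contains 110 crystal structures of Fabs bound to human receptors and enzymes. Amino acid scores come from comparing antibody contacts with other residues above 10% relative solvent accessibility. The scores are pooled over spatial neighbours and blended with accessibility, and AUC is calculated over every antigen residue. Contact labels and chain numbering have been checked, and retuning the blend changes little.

Remove the accessibility cutoff. Recalculate L(a) = log[p_epitope(a)/p_background(a)] for each amino acid a, with all non-epitope residues, buried ones included, as background. Then redo the spatial sums and retune the blend within training folds.

Summed log-odds get much of their power from the different compositions of surface and core, which all-residue AUC rewards. Your cutoff leaves mainly the weak contrast between epitopes and other surface, and adding accessibility afterwards does not fully repair the loss. Confirm the fix on identical homology-split folds. For ranking only exposed residues, compare both tables by surface-only AUC.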